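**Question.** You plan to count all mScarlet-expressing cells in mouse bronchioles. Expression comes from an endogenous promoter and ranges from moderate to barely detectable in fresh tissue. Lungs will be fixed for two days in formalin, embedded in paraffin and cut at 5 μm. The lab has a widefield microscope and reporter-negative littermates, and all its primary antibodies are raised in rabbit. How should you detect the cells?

**Model answer.** Background from the mouse's own immunoglobulin is a common concern, but rabbit primaries avoid the need for an anti-mouse secondary.

Since a naturally detectable molecule is undergoing damaging treatment, one might ask whether enough will persist to read directly. That requires signal to spare. Cells loaded with mScarlet can remain visible after embedding, though labs' results conflict and each must check its own material.

Here some cells are barely visible even before processing dims them, and all must be counted. Native fluorescence would undercount, so conventional immunostaining is right. Dewax, rehydrate, retrieve as the antibody requires, block, and apply an antibody recognising mScarlet and an anti-rabbit secondary. Counterstain with DAPI and count against identically stained negative littermates.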